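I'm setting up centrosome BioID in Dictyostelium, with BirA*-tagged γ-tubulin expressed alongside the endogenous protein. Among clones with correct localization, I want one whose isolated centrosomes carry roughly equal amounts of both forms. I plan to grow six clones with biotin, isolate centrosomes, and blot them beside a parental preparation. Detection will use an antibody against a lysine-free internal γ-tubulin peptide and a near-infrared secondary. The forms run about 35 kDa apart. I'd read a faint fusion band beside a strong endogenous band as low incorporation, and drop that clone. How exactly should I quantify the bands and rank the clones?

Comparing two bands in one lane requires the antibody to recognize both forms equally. Could growth with biotin upset that? BirA* attaches biotin to lysines, and this shared internal peptide has none. A streptavidin signal would depend on how readily γ-tubulin accepts biotin, but this antibody measures the protein whether it is labeled well or hardly at all. Any transfer bias across a 35 kDa gap should be modest. A faint fusion band beside a strong endogenous band therefore means little fusion in those centrosomes, and I would proceed as planned.

Run two or three twofold dilutions of each preparation and scan without saturation. Use the parental lane to identify endogenous γ-tubulin and any background at the fusion position. Integrate each band, subtract local background, and keep loadings where both signals scale with input.

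Divide fusion by endogenous signal within each lane. Each molecule carries one epitope, so no size correction or loading control is needed. Rank clones by the absolute log₂ ratio, smallest first, drop those with faint fusion bands, and keep the clone whose ratio is closest to one.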